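A formulator would naturally assume that a highly soluble, barely crystalline drug preparation will dissolve quickly. Yet drug and surfactant dried together with microcrystalline cellulose can release more slowly than a plain blend, probably because the drug must escape an insoluble matrix. Favourable preliminary properties overpromise when success takes an additional step.

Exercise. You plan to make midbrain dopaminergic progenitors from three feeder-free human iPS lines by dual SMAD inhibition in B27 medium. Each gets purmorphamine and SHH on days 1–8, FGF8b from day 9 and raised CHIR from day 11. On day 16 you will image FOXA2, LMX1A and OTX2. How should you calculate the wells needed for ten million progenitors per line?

Solution. The calculation needs a fraction of successful cells, and these stains, like solubility, certify only prerequisites. The counterpart of actual drug release is completed midbrain patterning, which includes EN1. Counting the early markers risks inflating the yield per well, so that you plate too few.

You also need a fact that no analogy supplies. Purmorphamine continued beyond the spread of FOXA2 can markedly lift the EN1-positive fraction, by an unknown mechanism, while the three planned percentages don't move. Day-8 withdrawal may thus be costing you cells unseen.

For each line, compare that withdrawal with 2 µM purmorphamine on days 1–16 in at least three otherwise identical differentiations. Select the schedule with the consistently higher EN1/LMX1A double-positive fraction and preserved FOXA2 and OTX2. Multiply that fraction by total cells per well, and divide ten million by the result.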